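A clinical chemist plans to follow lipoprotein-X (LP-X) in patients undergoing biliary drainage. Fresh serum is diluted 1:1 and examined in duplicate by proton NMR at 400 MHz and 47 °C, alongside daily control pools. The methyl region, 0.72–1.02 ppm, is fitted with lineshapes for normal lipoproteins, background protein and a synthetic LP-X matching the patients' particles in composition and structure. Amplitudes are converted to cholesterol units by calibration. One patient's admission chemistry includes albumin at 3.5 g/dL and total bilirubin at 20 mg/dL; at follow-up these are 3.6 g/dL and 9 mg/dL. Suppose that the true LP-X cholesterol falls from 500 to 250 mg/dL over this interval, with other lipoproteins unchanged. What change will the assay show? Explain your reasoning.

If this gave you a wrong answer despite good duplicates and control pools, I would look for something in the patient's serum that the pools lack and that changes between visits. Bilirubin is the obvious candidate, since it falls along with LP-X and any signal from it could pass for part of the response.

However, 20 mg/dL bilirubin is only about 0.34 mM, and the fall is about 0.19 mM. Your LP-X cholesterol falls by about 6.5 mM, accompanied by abundant phospholipid with its own terminal methyls. Bilirubin's methyl groups also resonate near 2 ppm, well outside your window. It could slightly alter the protein background by binding albumin, but albumin is nearly constant, and even a 10% error in the change would require a distortion worth 25 mg/dL of LP-X cholesterol. That is unlikely. Its colour is irrelevant to NMR.

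Haemolysis in one draw would also escape the pools. Haemoglobin adds broad protein methyl signal, but mild haemolysis contributes little beside several grams per decilitre of serum protein, and the background term should absorb most of it. Nothing here suggests gross haemolysis, which you would see and could resolve by redrawing.

The other step the pools could miss is a mismatch between the reference and the patient's LP-X. Methyl shift, linewidth and signal per unit cholesterol depend on lipid composition and packing, so a poor model could misassign signal to normal lipoproteins or scale it wrongly. Here the synthetic particles match in both composition and structure, so at the same temperature their lineshape and calibration should transfer. The dilution is the same at both visits, and the other lipoproteins are unchanged.

I therefore expect the assay to show a fall from about 500 to about 250 mg/dL LP-X cholesterol, a 50% reduction within ordinary analytical error. The fitted amplitude should halve with particle concentration, and no bilirubin correction is needed.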